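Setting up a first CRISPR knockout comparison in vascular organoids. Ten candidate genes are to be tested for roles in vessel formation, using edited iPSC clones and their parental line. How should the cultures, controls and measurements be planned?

I would use two or three independent knockout clones per gene, ideally from two different guides, across three separate differentiations. Include the parental line and two or three mock-edited clones, since cloning alone can shift vessel formation. Confirm edits by sequencing and protein loss where possible, and check karyotype, pluripotency and mycoplasma before banking.

Pilot the control lines first to establish variability and timing. Then run three or four genes per batch, with shared controls in every batch and matched passage, aggregate size and matrix lot. Aim for eight to twelve organoids per clone, randomise plate positions, and include a VEGFR inhibitor as a positive control for impaired growth.

If your pilot controls also form networks without added VEGF and FGF2, run every clone with and without them, against controls in the same medium. These factors favour outward sprouting over assembly within the aggregate, so either medium alone can hide a drug's effect, and possibly a knockout's. Check by testing the genotype-by-medium interaction.

Choose one primary measurement, such as CD31-positive network length per organoid, and score it blind during active sprouting and again at maturity. Also record branching, organoid size and PDGFRβ-positive mural coverage. Flow cytometry for CD31 and CD144 before embedding helps separate failure to make endothelium from failure to assemble it.

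Organoids are subsamples, so analyse clone averages per differentiation, accounting for clone and batch and correcting for ten comparisons per medium. Trust phenotypes shared across clones, and confirm them by rescue.

If thirty clones is too many, screen high-efficiency edited pools first and clone only the hits. Inducible CRISPRi is better for genes needed for iPSC survival or early differentiation.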